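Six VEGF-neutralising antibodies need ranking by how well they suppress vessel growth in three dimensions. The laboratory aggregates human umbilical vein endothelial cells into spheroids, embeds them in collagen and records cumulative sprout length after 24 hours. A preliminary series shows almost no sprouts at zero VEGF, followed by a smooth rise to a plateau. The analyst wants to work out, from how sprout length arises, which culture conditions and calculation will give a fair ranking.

Use one submaximal VEGF concentration for all six antibodies, and compare their inhibition curves. The reasoning starts with the sources of the signal.

Let c be added VEGF and e the equivalent stimulus supplied by the culture. A simple model for sprout length is

L = B + M(c + e)/(K + c + e),

where B is background, M is the maximal increase and K is the half-maximal concentration.

If e greatly exceeds K, length barely depends on c. Something like this probably happens in pluripotent stem cell spheroids that generate endothelial and mural cells together. There, added VEGF and FGF2 shift growth from internal assembly towards outward sprouting while barely changing the final amount. Drugs can affect those routes differently, so both basal and supplemented media must be screened.

These spheroids contain only umbilical vein endothelium and scarcely sprout at c = 0. Thus e is negligible, leaving

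L − B = Mc/(K + c).

An antibody that leaves a fraction f of the VEGF free gives a relative response of

R = f(K + c)/(K + fc).

At very high c, R stays near one until almost all the VEGF is bound. At very low c, the signal disappears into noise. A dose near K or modestly above it balances the two, which gives the procedure.

1. Fit the preliminary series and fix c in that range.
2. Preincubate this dose with serial dilutions of each antibody, then add the mixtures to the gels.
3. Include VEGF with an isotype control, and wells without VEGF to measure B, on each plate.
4. Average the spheroids within each gel and calculate R = (antibody length − B)/(isotype length − B).
5. Fit R against antibody concentration and rank by the concentration giving R = 0.5.
6. Repeat with independent cell preparations, and report the VEGF dose, since apparent potency depends on it.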